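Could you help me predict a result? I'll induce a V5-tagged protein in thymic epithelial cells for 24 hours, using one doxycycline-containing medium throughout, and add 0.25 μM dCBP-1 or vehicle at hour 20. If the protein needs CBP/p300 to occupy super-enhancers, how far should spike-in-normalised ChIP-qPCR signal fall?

Your drug acts on the machinery that makes the thing you're detecting, and any such overlap lets a signal move for an unintended reason. Similarly, the bacterial gene hutA can suggest iron starvation in efflux mutants when envelope stress is what raises it.

Here the extra influence falls on V5 protein supply, so the signal might not drop at all. Evidence from one line shows that brief CBP/p300 degradation can boost inducible expression. For illustration, 1.5 times the protein could hide a one-third loss of binding, despite your spike-in.

Quantify nuclear V5 by immunoblot in both arms on that schedule. If it differs, titrate doxycycline in the degrader arm to match vehicle. Run ChIP at those doses, confirming abundance and depletion in the same batch. Dependence should then appear as a fall.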